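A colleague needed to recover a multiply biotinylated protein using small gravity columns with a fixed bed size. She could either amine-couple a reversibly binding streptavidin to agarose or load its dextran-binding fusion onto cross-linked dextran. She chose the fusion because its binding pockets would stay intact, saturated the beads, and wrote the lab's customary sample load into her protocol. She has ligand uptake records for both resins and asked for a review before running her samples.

Her reasoning covers how well each ligand works but leaves out how many ligands the column holds. Fusion beads can saturate at a low density, probably because the anchors and linkers take up surface. Densely amine-coupled agarose can therefore bind about twice as much target per millilitre, even with more of its sites spoiled. She should revise the plan as follows.

1. Decide what is scarce. Here it is bed volume, which favours dense coupling. If it were preparation time, the fusion would appeal because it can be purified and immobilized from crude extract in one step.

2. Convert the uptake records to nmol of tetramer per ml of settled resin. Divide mg/ml by the assembled mass in kDa, including all fused domains, and multiply by 1,000. Milligrams alone flatter the fusion.

3. Calculate capacity in mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000, and rank the resins by it. Assume two usable sites for a bulky target, with efficiencies of 0.5 for amine coupling and 0.75 for the fusion. On those assumptions, the fusion loses whenever its density is below two thirds of the agarose's.

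4. Roughly halve the fusion's capacity if she decides to run it half saturated so that detached ligand can rebind.

5. Multiply capacity by bed volume and load about 80% of that amount.

6. Overload one column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate as well, since bound protein is not always recovered.

The last step matters because the starting efficiencies have a narrow basis, and sparser coupling or another support could reverse the ranking. She should also avoid reusing the fusion protocol for singly biotinylated proteins, which it may hold too weakly.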